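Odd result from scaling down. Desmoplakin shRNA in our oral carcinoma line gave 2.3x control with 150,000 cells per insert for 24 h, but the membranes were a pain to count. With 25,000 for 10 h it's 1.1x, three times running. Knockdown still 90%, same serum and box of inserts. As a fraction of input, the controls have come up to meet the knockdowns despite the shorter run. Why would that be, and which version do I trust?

My best bet is that the phenotype depends on cell contact. At 150,000, assuming 24-well inserts, cells are confluent, so desmosomes can hold controls back while knockdowns escape. At 25,000, most have few neighbours and little time to rebuild the junctions lost on detachment. That would explain why your controls caught up.

Both results can therefore be right: little change in single-cell motility, but easier escape from a sheet. The dense version is more relevant to desmoplakin, provided you exclude a growth or survival difference over 24 hours. Control cells clumping in the concentrated suspension could also contribute, so inspect them before seeding.

Run both densities at both 10 and 24 hours, in duplicate, with parallel wells for total cell counts. If the effect follows density, contact is the likely explanation. If it follows time, check growth first, then consider slow junction maturation. For a direct test, mix 25,000 dye-labelled cells with 125,000 unlabelled cells of the same type. The difference should return among the labelled cells, and you'll have fewer to count.

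If it does, keep the dense format, using that labelling or automated DAPI counts. Fewer cells may also work if junctions form first: seed enough to touch, starting near 40,000, leave 12 hours with serum-free medium on both sides, then move the inserts over serum for 10 hours. Your line may not build desmosomes without serum, so stain a spare control at transfer for desmoplakin at cell borders.

Confirm with a second shRNA or rescue. A dispase fragmentation assay would independently show weaker cohesion. I'd report both densities, because the contrast tells you something about mechanism.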